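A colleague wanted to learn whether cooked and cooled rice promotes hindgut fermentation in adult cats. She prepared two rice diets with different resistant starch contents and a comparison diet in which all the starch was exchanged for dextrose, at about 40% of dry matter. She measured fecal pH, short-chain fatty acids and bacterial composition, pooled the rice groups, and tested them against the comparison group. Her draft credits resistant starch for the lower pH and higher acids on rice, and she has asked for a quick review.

The conclusion depends on whether the comparison cats had normal stools. In dogs, diets containing around 45% dextrose can cause diarrhea, probably because unabsorbed sugar holds water in the intestine. Fecal pH climbs, fatty acids fall and the bacterial community changes, so an ordinary starch diet appears prebiotic by contrast. Reports are mixed even for dogs, and the lesson may not transfer to cats. She should check her own animals as follows.

First, before any further statistics, she should summarize stool consistency, fecal dry matter, food intake and weight change for each group. Stools should be well formed, about 3.5–4 on a five-point scale running from liquid to hard. Normal fecal mass is no reassurance, since liquid disappears into litter.

Second, she should divide each wet fatty acid concentration by that sample's dry matter fraction. This accounts for extra water, although it cannot make a diarrheic cat a valid control.

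Third, she should undo the pooling and compare all three pairs of diets. If the rice diets resemble each other and stand equally far from dextrose, the comparison diet is suspect. Diversity needs the same care, because it can be higher in animals with diarrhea.

Fourth, she should verify resistant starch in the food as served. The assay may read dextrose as starch, and ground samples may not reflect delivery to the colon.

If the dextrose group had diarrhea, the paper should identify it as the likely explanation and present the tolerated diets separately. Little difference may remain, though a narrow dose range would not rule out benefits elsewhere. Without stool records, she must acknowledge that diarrhea remains a likely cause. With normal stools, my objection largely falls away.

For a repeat, I would use several resistant starch levels and a pregelatinized rice starch control, tried first for tolerance.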